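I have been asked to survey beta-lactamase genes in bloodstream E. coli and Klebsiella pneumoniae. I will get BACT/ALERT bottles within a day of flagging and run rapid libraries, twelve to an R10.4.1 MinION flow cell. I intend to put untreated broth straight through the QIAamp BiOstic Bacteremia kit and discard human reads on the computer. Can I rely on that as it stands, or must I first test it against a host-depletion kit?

Yes, I can rely on it, because it is known to work with these bottles, this timing and these libraries. Only about a third of the bases from a typical positive bottle are human, so flawless depletion would buy me roughly 60% more bacterial data. Against that, MolYsis and QIAamp DNA Microbiome have left one laboratory, at the least, with dilute, impure DNA and nothing usable from its nanopore runs.

I will extract 1–1.5 mL per bottle, allowing 1.5 hours, and read the purity ratios as usual. Anything below 2.2 for A260/230 or 1.8 for A260/280 gets a 1.8× AMPure XP cleanup. NoHuman at its defaults can take out the human reads.

What I must not cut is run time. Five hours would recover only about 80% of resistance genes, and I could wrongly record a beta-lactamase as absent. Reliable detection needs about 25-fold coverage, which these two species reach in 15–20 hours.

I will order BiOstic alone, book 20-hour runs, and give any sample below 25-fold more sequencing.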